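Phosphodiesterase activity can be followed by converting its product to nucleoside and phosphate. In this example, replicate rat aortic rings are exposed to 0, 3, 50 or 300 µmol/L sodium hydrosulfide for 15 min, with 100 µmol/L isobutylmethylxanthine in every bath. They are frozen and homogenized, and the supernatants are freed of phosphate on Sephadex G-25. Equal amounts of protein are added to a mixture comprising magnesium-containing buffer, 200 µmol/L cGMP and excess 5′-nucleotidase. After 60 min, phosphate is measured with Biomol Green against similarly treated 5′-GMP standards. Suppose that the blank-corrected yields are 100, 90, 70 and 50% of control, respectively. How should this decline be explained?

Your samples differ in sulfide exposure, so consider first whether sulfide reaches the assay. It could disturb the molybdate color reaction or the coupling enzyme, and standards lacking the same carryover would not correct that. However, little bath fluid accompanies a ring, and the G-25 step that removes phosphate also removes free sulfide. With excess nucleotidase, the remaining traces are very unlikely to halve the signal.

Isobutylmethylxanthine need not cancel merely because every bath contains it, since it could mask some isoenzymes more than others. But it binds reversibly and is also removed by dilution and desalting, as are free tissue nucleotides. Each extract then meets the same 200 µmol/L cGMP at equal protein.

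The decline is therefore best explained by a concentration-dependent loss of soluble cGMP phosphodiesterase activity, reaching about half at 300 µmol/L, that arose in the tissue and survived extraction. Rapidly reversible inhibition by free sulfide would have washed out. A lasting modification, such as persulfidation, oxidation or altered phosphorylation, is plausible, although these data cannot distinguish it from reduced enzyme recovery in the supernatant or identify the isoenzyme. Restoration of activity by dithiothreitol would support a thiol modification.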